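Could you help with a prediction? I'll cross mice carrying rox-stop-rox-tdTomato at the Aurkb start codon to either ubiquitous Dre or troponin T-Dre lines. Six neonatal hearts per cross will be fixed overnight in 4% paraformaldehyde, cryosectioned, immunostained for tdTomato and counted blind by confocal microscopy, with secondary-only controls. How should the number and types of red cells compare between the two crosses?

Let's draw two gates for a red cell: Dre must remove the stop, and the Aurkb promoter must be active recently enough for tdTomato to remain. Ubiquitous Dre opens the first gate in essentially every lineage, while troponin T-Dre opens it in cardiomyocytes. The neonatal heart contains cycling cells both within and outside that lineage.

Could the stop leak? To erase the contrast, read-through would have to make unrecombined non-myocytes about as detectable as recombined ones. A transcriptional stop behind an endogenous promoter should leave only a small fraction of that signal, even with antibody amplification. Secondary-only sections do not test leakage, but a fully stained Dre-negative littermate would confirm that it is negligible.

Now we follow the tissue through the bench steps. Overnight paraformaldehyde can dim native fluorescence and raise background, especially around blood, but it also anchors soluble tdTomato so that it survives cryoprotection, sectioning and detergent washes. Antibody staining compensates for lost fluorescence, and the secondary-only sections reveal autofluorescence and nonspecific secondary binding. To mislead us, processing would have to hide labelled non-myocytes selectively or swamp the real signal. Neither is likely with the same protein and the same treatment in both crosses.

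So we expect clearly more red cells with ubiquitous Dre. They should include cardiomyocytes plus cycling or recently cycling endothelial cells, fibroblasts, mural cells and some immune cells, with non-myocytes probably a large share. Troponin T-Dre should give fewer red cells, essentially all cardiomyocytes. The labelled fraction of cardiomyocytes should be similar in both crosses if both drivers recombine efficiently. We should match postnatal age closely, since myocyte cycling falls quickly after birth, and use a cardiomyocyte marker with nuclear and membrane stains to assign cell types. In either cross, red means recent Aurkb expression, which includes myocytes becoming binucleate as well as those dividing.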